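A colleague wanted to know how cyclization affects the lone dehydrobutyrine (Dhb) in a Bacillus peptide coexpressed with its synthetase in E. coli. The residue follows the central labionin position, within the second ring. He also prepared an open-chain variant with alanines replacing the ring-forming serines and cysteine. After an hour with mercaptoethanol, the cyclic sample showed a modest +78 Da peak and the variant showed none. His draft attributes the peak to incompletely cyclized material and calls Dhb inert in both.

That conclusion would write off as an impurity what may be the very effect he set out to measure. A labionin can activate the Dhb beside it, despite the bulky quaternary center, and a modest peak at one hour may simply be a reaction in progress.

He should extend the time course, using 10 µM of each peptide, 10 mM mercaptoethanol and 20 mM Tris, pH 8.0, at 37 °C. At one and five hours, he should calculate f = adduct/(adduct + unreacted), assuming comparable ionization, and then k = −ln(1 − f)/t. A minor reactive contaminant would level off at its share of the sample. Activated Dhb should go on to label most of the peptide, with a roughly constant k of a few tenths per hour.

Precedent for that rate is slim, so the assignment needs structural support. He should verify closure by iodoacetamide and fragmentation, and identify labionin in a derivatized hydrolysate. He should also confirm that the variant really is dehydrated, and replace any histidine that the enzyme could silently add to Dhb.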